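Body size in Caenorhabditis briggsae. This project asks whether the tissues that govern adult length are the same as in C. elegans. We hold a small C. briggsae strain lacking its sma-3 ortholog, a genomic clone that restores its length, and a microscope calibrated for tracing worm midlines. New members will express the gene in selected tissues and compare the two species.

1. Build the hypodermal construct with the elt-3 promoter first. In C. elegans, rol-6 and dpy-7 can drive enough collagen to correct a cuticle mutant yet leave a Smad mutant small. Such a failure here could masquerade as an evolutionary difference.
2. Confirm expression with a reporter, and try a collagen driver alongside. Findings in C. elegans are inconsistent between groups, and the preference may not transfer between species.
3. Put the same coding cassette under the native promoter. This shows how much recovery is attainable, since elt-3 may deliver under half of it.
4. Inject pharyngeal drivers alone and mixed with each hypodermal construct, including any that did nothing. This step matters most before dismissing a tissue, because an apparently inert construct can add considerable length in combination.
5. Measure several synchronized lines once all animals are laying, because rescued worms can mature earlier. Express gain as 100 × (carrier mean / non-carrier sibling mean − 1).
6. Read extra gain from a mixture as evidence that hypodermis can contribute. Rescue cannot establish that it is normally required.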